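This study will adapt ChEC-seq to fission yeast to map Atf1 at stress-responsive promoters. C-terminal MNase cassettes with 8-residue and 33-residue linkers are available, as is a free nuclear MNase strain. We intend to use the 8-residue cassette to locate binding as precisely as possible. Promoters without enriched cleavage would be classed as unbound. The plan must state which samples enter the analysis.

The 33-residue fusion will be the default. Shortening can eliminate detectable cleavage in budding yeast, and since fission yeast is untested, we will check before reading absent cuts as absent binding.

DNA from sequence-verified long-linker, short-linker and free MNase strains will be compared on a gel before and 2.5 minutes after calcium. Only a fusion smearing more than free MNase qualifies. If both qualify, either may be sequenced. If neither does, we will check expression, permeabilisation and longer digestion, then try N-terminal tagging. Without this gel, we will use 33 residues.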